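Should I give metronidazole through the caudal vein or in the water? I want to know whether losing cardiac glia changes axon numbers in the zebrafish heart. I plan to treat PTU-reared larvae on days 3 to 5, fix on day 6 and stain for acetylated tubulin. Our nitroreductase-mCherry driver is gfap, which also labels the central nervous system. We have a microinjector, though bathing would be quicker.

Best answer: Look at how much more your driver marks than you mean to remove. If susceptibility is widespread, any selectivity has to come from where the treatment goes, and uniform delivery offers none.

In a bath, you would damage glia around the central neurons that supply the heart, along with glia in the heart itself. Altered innervation could then pass for a local effect when it began in the brain.

Use the vein. Injection there can ablate the cardiac cells with no detectable loss in the retina, despite their shared transgene. Calculating a whole-body concentration makes this look hopeless, but the vein empties towards the heart, which probably sees far more than the average. Permeability is no reason to refuse either, as a drug can reach neural tissue in amounts too small to ablate it.

Find the lowest effective dose against vehicle injections, beginning with about eight larvae per group. Before fixing, image cardiac and retinal mCherry, and cut the dose if both have dropped. Examine the brain as well, then check any change in axon count by laser ablation of the cardiac glia, with its own control.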